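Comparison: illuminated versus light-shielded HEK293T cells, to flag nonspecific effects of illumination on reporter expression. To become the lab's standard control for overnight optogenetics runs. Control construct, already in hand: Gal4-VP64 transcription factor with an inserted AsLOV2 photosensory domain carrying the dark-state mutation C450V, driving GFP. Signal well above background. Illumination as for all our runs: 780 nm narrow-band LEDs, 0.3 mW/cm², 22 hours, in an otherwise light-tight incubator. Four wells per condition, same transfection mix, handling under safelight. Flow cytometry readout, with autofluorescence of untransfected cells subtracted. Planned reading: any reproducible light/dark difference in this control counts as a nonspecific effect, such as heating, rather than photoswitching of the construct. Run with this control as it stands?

The reading depends on the construct being unable to respond to this light, so let's see whether it could. If heating changed expression, we'd get a reproducible GFP difference between lit and shielded wells. Residual photoswitching would look just the same, and C450V alone doesn't exclude it. The mutation removes the cysteine that forms the flavin adduct, but the flavin is still there, and its photoreduction can drive signalling without that cysteine. Findings on residual switching in C450V vary from lab to lab, but under 22 hours of blue light, the possibility would worry me.

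But these LEDs are at 780 nm. Oxidized flavin has essentially stopped absorbing a little beyond 500 nm, and even the neutral semiquinone fades out by about 700 nm. A narrow-band source shouldn't have a meaningful tail that far down. The dose adds up to about 24 J/cm², but that can't drive flavin chemistry without absorption, and two-photon excitation needs intensities many orders of magnitude above 0.3 mW/cm². The light-tight incubator and safelight handling deal with stray excitation.

Could the light alter the readout directly? GFP doesn't absorb at 780 nm either, so bleaching isn't a credible route. Warming could shift the LOV domain's folding or the cells' expression machinery, but that's just the sort of nonspecific effect we want flagged.

Then there's the opposite failure, where a dark-state mutant is so quiet that it couldn't reveal an effect. Here the signal is well above background, so there's room to see a change. The shared transfection mix removes preparation differences, and four wells per condition give us a measure of scatter. The illumination also matches the real runs, so the control experiences the relevant exposure.

That leaves no plausible way for photoswitching to produce the difference. Yes, run the control as it stands, and read a reproducible light/dark difference as nonspecific.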